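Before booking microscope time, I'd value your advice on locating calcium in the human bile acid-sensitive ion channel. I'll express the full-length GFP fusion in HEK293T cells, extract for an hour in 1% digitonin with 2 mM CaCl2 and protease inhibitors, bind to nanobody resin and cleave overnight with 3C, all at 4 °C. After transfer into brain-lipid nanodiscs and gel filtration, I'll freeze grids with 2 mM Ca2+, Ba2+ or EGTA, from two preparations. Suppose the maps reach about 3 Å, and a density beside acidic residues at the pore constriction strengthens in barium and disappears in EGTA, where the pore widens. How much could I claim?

If these maps led to a wrong conclusion, the hidden step would most plausibly be one shared by every grid, such as extraction. Two preparations could reproduce the same digitonin damage. However, digitonin is mild, the protein stays cold with calcium present, and it is returned to lipid. Damage would have to preserve a well-ordered channel that binds divalent ions at its constriction and widens when they are removed, while making that behaviour irrelevant to the native protein. That is unlikely, and the structural response itself argues against an irreversibly locked channel.

The other route to error is misidentifying the density, since a 3 Å map alone cannot reliably distinguish calcium from sodium, water or noise, especially on a symmetry axis. Disappearance in EGTA could also simply follow rearrangement of the site. But an unrelated density would additionally have to strengthen with the more strongly scattering barium and sit beside suitable acidic ligands. Together, these observations make an impostor unlikely, provided the maps are compared at matched resolution and scaling and the peak persists without imposed symmetry.

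The results would justify claiming a divalent cation site at the pore constriction, very probably occupied by Ca2+ at 2 mM, and a widening of the pore when calcium is removed. They would strongly support a model in which calcium stabilises a narrow, closed state. Exact coordination and hydration would remain tentative. Showing that the widened state conducts, and that this site controls inhibition, would require electrophysiology, including mutants of the acidic residues. The plan merits the microscope time.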